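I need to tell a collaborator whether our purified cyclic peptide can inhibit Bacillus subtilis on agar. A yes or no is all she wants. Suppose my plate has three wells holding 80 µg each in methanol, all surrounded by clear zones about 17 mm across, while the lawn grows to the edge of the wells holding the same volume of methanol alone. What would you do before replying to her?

Compare the peptide wells with the solvent wells, because that comparison answers her question. Clear zones in all three replicates, with none around an equal volume of methanol, show that your peptide preparation inhibits this strain under these conditions.

A single heavy dose causes trouble when the well comes out blank. One cyclic peptide antibiotic is known to inhibit another bacterium at a low dose and give no zone at ten times its best dose. That is why a negative peptide screen needs doses spanning several orders of magnitude. The cause is unknown, but the error it produces is a false negative. Your wells are positive, so it cannot undermine your reading.

Measure the zones, photograph the plate, and note the strain, medium, incubation conditions, well volume and concentration. Keep the claim to the dose you used, since this plate does not identify the best or lowest active dose. She has asked for neither, so you need no further dilutions. Tell her yes, it inhibits Bacillus subtilis at 80 µg per well.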